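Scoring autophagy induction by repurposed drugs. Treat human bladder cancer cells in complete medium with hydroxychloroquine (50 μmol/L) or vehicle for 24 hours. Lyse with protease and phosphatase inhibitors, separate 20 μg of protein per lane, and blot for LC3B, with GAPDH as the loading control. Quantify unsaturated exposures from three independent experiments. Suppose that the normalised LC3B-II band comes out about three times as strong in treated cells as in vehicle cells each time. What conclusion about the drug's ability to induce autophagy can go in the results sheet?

It helps to ask what makes LC3B-II a marker of induction in the first place. The readout was established largely in starved or rapamycin-treated cells with working lysosomes. LC3B-II is made as autophagosomes form, and the portion inside them is destroyed after delivery to lysosomes. Reading a stronger band as faster formation therefore assumes that disposal carries on normally.

Your treated cells won't meet that assumption. Hydroxychloroquine is a weak base that concentrates in lysosomes, raises their pH and impairs their fusion with autophagosomes. Could that account for the whole signal? With formation unchanged, cutting clearance to roughly a third would eventually triple the band. Exposure to 50 μmol/L for 24 hours is in the range used deliberately to block autophagy, so it could easily do so. Lysosomal stress can also drive LC3 lipidation on single membranes, adding signal without new autophagosomes. Some compensatory induction is possible, but this blot can't separate it out.

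I would enter: "Hydroxychloroquine increased LC3B-II about threefold, consistent with its known inhibition of lysosomal degradation; autophagy induction not demonstrated." Don't score it as an inducer, since completed autophagy has most likely fallen. To test for any added formation, run vehicle and drug with and without saturating bafilomycin A1 for the last two to four hours. I expect bafilomycin to raise LC3B-II in vehicle cells but add little to hydroxychloroquine, and p62 will probably accumulate with the drug alone.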